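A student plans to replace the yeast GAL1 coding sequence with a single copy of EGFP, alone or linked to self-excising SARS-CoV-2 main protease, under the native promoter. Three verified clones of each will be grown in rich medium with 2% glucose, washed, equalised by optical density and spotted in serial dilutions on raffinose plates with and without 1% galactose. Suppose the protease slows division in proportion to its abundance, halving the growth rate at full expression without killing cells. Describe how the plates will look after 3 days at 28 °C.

The first thing I would check is what the sugars do once GAL1 is gone. Without galactokinase, these cells cannot use galactose, but raffinose feeds them on both plates. Induction still works because Gal3 senses galactose, and the inducer is not consumed. Nor will toxic galactose-1-phosphate accumulate, since making it requires the missing enzyme. The EGFP strain shares the deletion and controls for the burden of expression.

You might also wonder whether the insertion or leaky protease could handicap the cells before spotting. Both constructs occupy the same locus in one copy, and glucose represses this promoter very tightly, to roughly a thousandth of its induced output or less. Since slowing is proportional to abundance, even a 1% leak would cost only 0.5% of the growth rate. Raffinose lifts repression but leaves Gal80 inhibiting transcription, and any pre-existing defect would show on that plate anyway.

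The glucose history will delay induction by some hours, although washing removes the sugar itself. This may allow a few nearly normal divisions, which is little over 72 hours. Assuming a doubling time of roughly three hours on raffinose, controls could manage a little over 20 doublings, against perhaps 12 to 14 for the induced protease strain. That leaves a difference of a hundredfold or more in cells per colony before crowding limits growth.

On raffinose alone, you should see both strains growing equally through the dilution series. With galactose, the EGFP clones should grow about as well as without it and fluoresce green. All three protease clones should be clearly weaker, with thinner growth in the dense spots, where the difference is partly masked, and faint films, pinpoint colonies or nothing yet visible at the highest dilutions. Those cells are still alive, so longer incubation should bring up similar colony numbers.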